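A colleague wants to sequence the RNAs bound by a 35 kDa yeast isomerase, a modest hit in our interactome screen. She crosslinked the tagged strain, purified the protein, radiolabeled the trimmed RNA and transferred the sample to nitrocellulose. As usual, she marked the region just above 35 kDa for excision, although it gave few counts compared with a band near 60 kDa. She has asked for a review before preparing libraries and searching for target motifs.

The RNA recovered with a weak binder can reside on a scarce form that runs far from most of the protein. Your planned slice could therefore yield mostly background, and the motif search would inherit that error.

Before cutting, run an analytical membrane with inputs, no-UV and untagged controls, and a known binder. Image it whole, probe it for the tag and expose long enough to see whether the 60 kDa label has a counterpart. Score every matched species by its background-corrected counts over its own unsaturated tag signal. Prepare separate libraries from matched regions whose label requires both UV and the tag. Unmatched label could give you a partner's targets.

Do not assign any library to a cellular subpopulation until you have excluded cleavage after lysis, especially for bands below 35 kDa. Seeing a band without UV is insufficient, so test its response to lysate incubation, protease inhibitors and moving the tag.

Keep your original slice as another sample. Poor end labeling could be concealing RNA that is really there.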